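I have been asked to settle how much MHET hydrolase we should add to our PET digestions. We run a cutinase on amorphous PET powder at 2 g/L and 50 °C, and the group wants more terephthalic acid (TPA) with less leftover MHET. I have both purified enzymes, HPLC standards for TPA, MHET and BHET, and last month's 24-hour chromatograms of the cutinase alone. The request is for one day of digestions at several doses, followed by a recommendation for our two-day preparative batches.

A one-day answer could give the wrong dose for a two-day batch. Free MHET hydrolase can slow depolymerization from the start, even in small amounts, whereas removing inhibitory MHET pays only once MHET would have built up. I could see conversion fall with dose at 24 hours, yet find an intermediate optimum around 48. Cleaner chromatograms would hide the early loss.

So I need a dose curve at each sampling time. I will hold the cutinase constant, keep our batch solids loading, and set helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. I will sample at 12, 24, 36 and 48 hours, and carry on if the curves are still converging.

For conversion, I will add the moles of TPA, MHET and BHET, multiply by 192.2 g/mol, and divide by the starting PET mass. Purity is TPA's share of those moles, and TPA yield is conversion times purity. Then I will divide each conversion by the cutinase-only value from the same hour. Anything below one means net interference. My recommendation will come from the 48-hour curve, since that is when we harvest, and I will confirm it with a fresh ratio series.

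Two controls should help me interpret it. A catalytically inactive helper will show interference without MHET removal. Spiking cutinase-only reactions with realistic MHET concentrations, and subtracting the spike from the products, will show how much inhibition there is to relieve. Neither tells me whether the helper covers the cutinase's cleft or competes for the plastic.

If the group later needs early speed, I can screen fusions with different domain orders and linkers against equimolar cutinase over full time courses, expecting many to fail.

Findings differ between labs, so my own curves must establish whether our pair has this penalty and when it ends.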